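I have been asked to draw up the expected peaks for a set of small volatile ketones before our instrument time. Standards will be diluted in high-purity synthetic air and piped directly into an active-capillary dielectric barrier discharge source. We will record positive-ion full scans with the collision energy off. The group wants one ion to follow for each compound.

My instinct is to list MH⁺, or NO⁺ adducts since water is scarce. Both could be nearly absent. In air this dry, the main reagent can be m/z 29, probably N₂H⁺. Nitrogen's proton affinity is only 494 kJ/mol, against 810–840 for these ketones, so protonation releases enough energy to break nearly all of them. I should predict the collision-induced fragments of MH⁺, even with the collision energy off. Evidence comes from one instrument, so I'll check our blank for 29. To get one intact ion per compound, I'll humidify the carrier.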